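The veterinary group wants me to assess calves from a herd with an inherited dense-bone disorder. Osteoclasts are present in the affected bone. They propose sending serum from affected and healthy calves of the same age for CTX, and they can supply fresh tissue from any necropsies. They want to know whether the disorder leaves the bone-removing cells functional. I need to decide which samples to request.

Serum alone won't let me answer that. In Snx10-deficient mice, which also have dense bones with osteoclasts, CTX can be some 2.5 times normal while the cells barely resorb in culture. That is mouse knowledge, and I can't assume cattle match it, but it is reason enough not to clear these cells on a high reading. A ratio to TRAcP 5b could fool me as well if the disorder reduces TRAP secretion.

So I need living precursors as well as serum, ideally from about six affected calves and six unaffected ones. If the marrow cavities are packed with bone, I'll request spleen from both groups. I'll differentiate equal numbers on bone slices and compare the volume excavated per osteoclast. The healthy cells must make good pits, or I'll have to adjust the culture and repeat it.

Normal excavation would show what the cells can do, and I would then need histology beside the CTX to judge what happens in the calf. If affected cells develop but excavate poorly, my report will state that the osteoclasts are defective, even with raised CTX.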